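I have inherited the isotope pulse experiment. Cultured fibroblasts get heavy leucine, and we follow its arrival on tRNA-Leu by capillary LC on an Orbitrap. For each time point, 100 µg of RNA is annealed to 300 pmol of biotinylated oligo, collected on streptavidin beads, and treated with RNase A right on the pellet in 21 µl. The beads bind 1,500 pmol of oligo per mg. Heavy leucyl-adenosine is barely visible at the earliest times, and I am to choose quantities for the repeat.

My first impulse is to be generous with beads, but what would they catch? They hold tRNA through the oligo, and covering that with a modest margin takes 1.25 × 300 ÷ 1,500 = 0.25 mg. Anything beyond this mostly crowds a tiny digest. Doubling the pellet could leave me with well under half the product, whether by hindering the enzyme or by holding on to what it releases. Heavy and light forms would fall together, so their ratio would give no warning while the faint heavy peak sank into noise.

I will therefore grow more cells and use 250 µg of RNA at every time point. That should help, though perhaps less than proportionally.

I cannot assume that these beads behave like others, since support for the rule is narrow. Before labeling anything, I will run one unlabeled preparation on 0.125, 0.25 and 0.5 mg, three tubes apiece. I will compare summed isomer areas relative to an internal standard, corrected for supernatant volume, and use the smallest pellet that comes close to the best signal for the whole time course.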